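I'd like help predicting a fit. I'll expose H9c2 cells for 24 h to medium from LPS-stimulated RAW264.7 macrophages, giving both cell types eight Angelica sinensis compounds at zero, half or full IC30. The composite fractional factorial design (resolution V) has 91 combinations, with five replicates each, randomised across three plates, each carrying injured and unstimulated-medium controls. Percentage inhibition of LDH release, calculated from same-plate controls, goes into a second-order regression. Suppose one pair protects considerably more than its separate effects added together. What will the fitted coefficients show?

A second-order model for eight compounds has 45 coefficients, including 28 pairwise interactions. Your 91 combinations can support this, since resolution V keeps pairwise interactions separate from main effects and each other, and three dose levels allow curvature to be fitted.

Plate differences could mimic an interaction only if they tracked particular combinations. Same-plate controls correct shifts in baseline and injury range, and randomisation scatters whatever remains, so it adds a little noise that is unlikely to hide a large effect with five replicates.

Because greater protection means higher percentage inhibition, the pair's excess benefit will appear as a clearly positive coefficient on its product term, probably a significant one. The two linear coefficients should also be positive if each compound protects alone, while their squared terms describe individual dose curvature. That positive interaction coefficient is what identifies the pair as more than additive.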